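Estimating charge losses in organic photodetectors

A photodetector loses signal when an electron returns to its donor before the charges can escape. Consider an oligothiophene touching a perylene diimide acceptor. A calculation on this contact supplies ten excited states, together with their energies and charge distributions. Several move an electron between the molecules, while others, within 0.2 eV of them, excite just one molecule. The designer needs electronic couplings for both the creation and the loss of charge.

Extract all couplings together by multistate fragment charge difference, with the ground state included. Construct the donor-minus-acceptor charge matrix over that state and every low-lying excitation, bright or dark. Diagonalize it and sort the eigenvectors into neutral and charge-transfer blocks, with eigenvalues near 0 and ±2 respectively. Express the Hamiltonian in this basis, rediagonalize each block, and read the couplings between blocks. Enlarge the set of states until they converge.

Treating recombination as an isolated pair seems reasonable because the ground state is remote. However, the pairwise coupling is proportional to the gap times an off-diagonal charge element, so a wide gap magnifies any contamination from other states. Overestimates can reach 30- to 100-fold, even with fairly pure charge-transfer character, and rates suffer the square of that error. Separation couplings generally rise or fall by no more than about threefold.

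These sizes rest on limited evidence, and reports vary, so they cannot serve as correction factors. Run both treatments on your own contact and compare the resulting rates with measured kinetics.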